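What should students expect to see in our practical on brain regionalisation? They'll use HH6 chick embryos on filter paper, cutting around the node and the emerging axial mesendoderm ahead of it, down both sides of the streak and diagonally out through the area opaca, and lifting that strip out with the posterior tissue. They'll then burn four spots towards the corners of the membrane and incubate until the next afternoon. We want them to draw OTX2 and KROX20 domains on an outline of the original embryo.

Look at what lifting out the strip leaves behind: two growing flaps, a vacancy between them and little holding them in. Tissue in that state can remodel its own geometry, so a drawing on yesterday's outline may record travel as much as patterning.

Expect both markers, but often in the wrong order. The flaps of neural plate roll up separately, press into each other as they lengthen, and get forced back down the vacancy. Many students may draw an inverted brain with several OTX2 patches behind KROX20, and decide that the node tells the brain which end is the front. The reversal is mechanical and shows no such thing.

For normal orientation, the cut has to be closed and the explant closely confined. Have them clear off yolk and saline, then ease the flaps together with an eyelash knife. Replace the four corner spots with small burns all round the explant, near its edge, from an iron at about 250°C. Rehearse the distance yourself so that it holds without burning tissue. Check each seam and have anterior marked before incubation. After about 24 hours, expect a healed midline with OTX2 ahead of KROX20.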